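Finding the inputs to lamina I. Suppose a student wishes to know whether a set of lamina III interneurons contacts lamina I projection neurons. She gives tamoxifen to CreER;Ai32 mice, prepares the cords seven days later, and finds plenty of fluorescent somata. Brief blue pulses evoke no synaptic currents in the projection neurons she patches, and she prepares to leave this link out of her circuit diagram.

Flat traces arise whenever presynaptic cells stay below threshold, whether or not a synapse exists. One week after induction, photocurrents are likely to be tiny. She should wait at least three weeks, then confirm that light fires the labelled neurons, since this timing is known from only one line. She should also measure spike reliability from rest at 0.1, 2 and 10 Hz on her own rig, because even constitutively expressing populations differ in the rates they follow. Only silence at a verified rate counts against the connection.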